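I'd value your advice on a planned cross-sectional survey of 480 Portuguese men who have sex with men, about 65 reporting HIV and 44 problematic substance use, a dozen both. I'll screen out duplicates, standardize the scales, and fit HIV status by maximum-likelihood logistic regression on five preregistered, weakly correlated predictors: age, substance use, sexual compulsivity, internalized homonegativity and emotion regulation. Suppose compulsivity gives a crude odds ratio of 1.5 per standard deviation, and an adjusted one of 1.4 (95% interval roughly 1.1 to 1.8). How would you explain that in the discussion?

The number that limits your model is the 65 men with HIV, so my first thought is whether small-sample bias or separation could be inflating the estimate. Five predictors gives you 13 events each, and they are prespecified and only weakly correlated. Substance use is the likeliest source of a sparse cell, but its table holds about 12, 32, 53 and 383 men, nowhere near empty. An odds ratio of 1.4 also implies heavily overlapping compulsivity scores, and separation would produce huge coefficients and intervals. Any bias should be roughly a few percent of the log odds ratio, which disappears in rounding. Ordinary maximum likelihood is fine.

I would therefore read the result at face value. The move from 1.5 to 1.4 is small, suggesting that the other four predictors account for little of the association, as you would expect from their weak correlations with compulsivity.

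For the discussion, you could write: "Sexual compulsivity was modestly associated with self-reported HIV. Each standard deviation increase corresponded to about 40% higher odds after adjustment for age, substance use, internalized homonegativity and emotion regulation, with the data compatible with increases of roughly 10% to 80%. Compulsivity may contribute to exposure through more partners or more condomless sex, although this cross-sectional design cannot establish whether it preceded infection."

You can then suggest that compulsivity is worth asking about in HIV prevention and care.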